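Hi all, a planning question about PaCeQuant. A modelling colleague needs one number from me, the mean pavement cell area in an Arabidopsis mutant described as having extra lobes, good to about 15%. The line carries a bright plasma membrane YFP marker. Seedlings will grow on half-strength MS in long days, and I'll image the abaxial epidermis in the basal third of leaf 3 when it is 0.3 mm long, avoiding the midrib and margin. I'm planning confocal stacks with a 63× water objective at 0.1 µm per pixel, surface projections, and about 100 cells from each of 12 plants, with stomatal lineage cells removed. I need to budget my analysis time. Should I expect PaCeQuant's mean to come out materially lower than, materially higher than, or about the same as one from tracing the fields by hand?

The extra lobes are what would first make me suspect a difference. In mature jigsaw cells, narrow necks can be mistakenly closed off, splitting cells and lowering the mean, while faint walls can be missed, merging cells and raising it. But the software won't be seeing mature cells. The basal third of a 0.3 mm leaf is still proliferating, so I'd expect small, nearly polygonal cells, typically around 5 to 10 µm across. Lobing develops mainly later, so even your mutant should offer few necks to cut.

At 0.1 µm per pixel, those cells would be 50 to 100 pixels wide, each enclosed by a bright membrane. That is an easy segmentation problem. Freshly formed walls might occasionally be faint, but it would take many missed walls to shift the mean by 15%, and your marker argues against that. Boundary placement matters more in small cells, yet losing one pixel all round an assumed 7 µm square costs only about 6% of its area.

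What about the cells that get discarded? Large cells are more likely to touch the image edge, but these are small relative to the field, and you would omit incomplete cells by hand too. Foreshortening from leaf curvature is likewise shared by both methods on the same projections. Early stomatal lineage cells are hard to recognise, but applying the same exclusion rule gives no reason for the means to separate.

That leaves PaCeQuant's minimum size filter, which could reject real cells that you would trace and push the mean up. Your fine sampling helps, since a 7 µm square covers about 4,900 pixels, but a cutoff suited to expanded cells could still remove the smallest ones. That is a setting to get right, and it doesn't justify forecasting a bias.

I'd expect about the same mean, within your 15% tolerance, and I'm fairly confident of that. Set the minimum size below your smallest real cells, and budget for automated analysis plus your planned stomatal lineage removal, without tracing the dataset by hand.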